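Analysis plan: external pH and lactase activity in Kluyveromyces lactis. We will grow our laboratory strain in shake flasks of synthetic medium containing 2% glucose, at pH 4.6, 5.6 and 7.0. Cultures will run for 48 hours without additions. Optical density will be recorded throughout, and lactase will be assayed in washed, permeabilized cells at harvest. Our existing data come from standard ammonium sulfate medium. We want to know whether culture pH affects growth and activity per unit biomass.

All arms will receive 2.5 g/L ammonium sulfate plus 2.5 g/L urea. Ammonium alone would acidify the cultures away from their assigned pH, while urea alone raises pH and slows some yeasts markedly. The mixture preserves growth and cancels much of the drift, allowing very light buffering. This is essential because, near neutrality, even 35 mM citrate-phosphate can prolong lag and be mistaken for a pH effect.

The base will contain 1.7 g/L yeast nitrogen base without amino acids or ammonium sulfate, 20 g/L glucose and required supplements. Na₂HPO₄ and citric acid will be, respectively, 9.4 and 5.3 mM for pH 4.6, 11.6 and 4.2 mM for pH 5.6, and 16.5 and 1.8 mM for pH 7.0. Complete media will be pH-adjusted and filtered, since heating decomposes urea.

Evidence across strains is thin, so we will first compare lag, rate and final density against ordinary unbuffered medium. Outcomes will be analyzed against supernatant pH measured initially, midway and at harvest, allowing for declines of up to half a unit. Because citrate binds metals, we will also check whether it affects lactase activity.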